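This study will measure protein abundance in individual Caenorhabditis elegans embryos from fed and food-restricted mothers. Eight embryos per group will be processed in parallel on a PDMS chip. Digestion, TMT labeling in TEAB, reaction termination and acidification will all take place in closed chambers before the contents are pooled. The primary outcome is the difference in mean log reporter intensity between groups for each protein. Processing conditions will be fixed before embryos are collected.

Labeling will be quenched with Tris, because conventional hydroxylamine treatment followed by formic acid can generate bubbles and darken PDMS, putting sample recovery at risk. Each reaction will receive one third of its volume of 200 mM Tris, pH 8, and be shaken for one hour to allow for slow mixing. An equal volume of 10% formic acid will then bring it to 5%. TEAB will be retained. Because support for this precaution is qualitative and limited to one platform, a reagent-only chip must first remain clear through acidification.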